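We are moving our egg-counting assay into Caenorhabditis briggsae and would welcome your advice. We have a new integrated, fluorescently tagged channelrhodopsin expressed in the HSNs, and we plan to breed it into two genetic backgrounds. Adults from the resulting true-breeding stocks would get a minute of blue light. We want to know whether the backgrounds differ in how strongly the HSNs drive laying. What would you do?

In C. elegans, one such integrant disrupts HSN development in some homozygotes, while heterozygotes look normal, judging by uncounted bench observations. Your insertion and species are untested, so assume neither damage nor safety. Unequal damage between backgrounds could imitate a signaling difference.

Within each background, mate homozygous transgenic males to otherwise identical nontransgenic hermaphrodites, freshly for every experiment. Examine HSNs in fluorescent daughters without selecting for egg-laying ability. If the transgene leaves even these abnormal, replace it. If they look normal, as the C. elegans heterozygotes do, run your comparison on these one-copy daughters.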